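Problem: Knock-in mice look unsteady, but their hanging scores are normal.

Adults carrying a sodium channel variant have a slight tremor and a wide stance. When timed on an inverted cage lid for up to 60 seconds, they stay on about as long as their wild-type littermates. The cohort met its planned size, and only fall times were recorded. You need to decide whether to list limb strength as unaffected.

Possible cause: A lid supplies many holds and requires no movement. Healthy mice roam across it, while impaired mice can equal their times by parking in one spot, hind paws hooked and tail coiled around a bar. The cutoff hides further differences. Adding animals fixes neither problem.

Check: Film the test with paws and tail in view. Compare time moving, hooking and tail wrapping between genotypes. This compensation has been described only qualitatively, in one line, so look for it in yours.

Remedy: If holding styles differ or most mice reach the cutoff, mount a 3 mm metal rod, about 90 cm long, between posts roughly 60 cm above padding. Give three trials of up to 60 seconds. Record fall time, whether the hind paws reach the rod, and travel. Reaching a post counts as success. Analyze each trial separately with Welch's test, or censor successes if they are common. Confirm that most controls manage after practice.

Interpretation: Rod failure can also reflect poor coordination or trunk control. With lid times alone, list strength as unresolved.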